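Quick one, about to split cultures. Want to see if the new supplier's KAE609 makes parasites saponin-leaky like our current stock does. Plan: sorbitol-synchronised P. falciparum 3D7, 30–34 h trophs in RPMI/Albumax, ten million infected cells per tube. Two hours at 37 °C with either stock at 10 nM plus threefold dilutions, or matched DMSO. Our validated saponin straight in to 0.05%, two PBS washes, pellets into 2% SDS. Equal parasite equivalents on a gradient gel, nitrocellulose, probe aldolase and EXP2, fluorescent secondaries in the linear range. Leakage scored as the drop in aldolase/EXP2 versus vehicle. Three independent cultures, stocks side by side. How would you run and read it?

KAE609 inhibits PfATP4, raising parasite sodium and making the normally cholesterol-poor parasite membrane sensitive to saponin. Soluble aldolase should then escape while membrane-associated EXP2 stays in the pellet. Two hours at 10 nM in trophozoites is a suitable exposure, and the dilutions should reveal a weaker stock that a saturating dose alone could conceal.

One route to a false negative would be recovery after drug removal, because the membrane change is reversible. Adding saponin directly avoids that interval, and aldolase already released cannot return during the washes. Albumax could bind some drug or saponin, but both stocks meet the same medium, the saponin is validated, and the current stock shows whether the assay is responding.

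A misleading ratio could also arise from the denominator. EXP2 resides in the vacuolar membrane, which saponin permeabilises, but it should remain largely sedimentable and so correct for pellet loss. Large changes in stage or protein abundance are unlikely over two hours in a split, synchronised culture. Swelling might rupture some parasites before saponin is added, but this should be minor at this dose and duration. A contaminant causing direct lysis would also be unlikely to reproduce the current stock's nanomolar dose response.

None of these risks is strong enough to justify a change, so go ahead as planned, with fairly high confidence. Express aldolase/EXP2 relative to each culture's vehicle and compare the stocks across the dilution series. Similar declines at similar concentrations would support equivalent activity in this assay, while a consistent shift towards higher concentrations would suggest that the new stock contains less active compound. If neither lowers the ratio, the run is uninformative about the supplier.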